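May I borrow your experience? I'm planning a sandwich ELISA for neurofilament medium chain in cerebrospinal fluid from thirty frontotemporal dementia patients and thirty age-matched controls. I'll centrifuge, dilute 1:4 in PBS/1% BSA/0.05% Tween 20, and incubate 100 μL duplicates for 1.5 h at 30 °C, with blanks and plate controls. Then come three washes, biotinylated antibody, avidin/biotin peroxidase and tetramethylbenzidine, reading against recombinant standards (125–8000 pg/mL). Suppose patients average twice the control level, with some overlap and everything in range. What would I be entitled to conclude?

You could conclude that neurofilament medium chain is about twice as high, on average, in the cerebrospinal fluid of your frontotemporal dementia patients as in age-matched controls, provided the confidence interval supports a difference. That fits increased axonal damage. The overlap means it won't classify every individual, and a comparison with controls alone doesn't tell you whether the rise is specific to this dementia.

The thing I'd turn over is that your standards are recombinant protein in buffer, while your samples bring their own albumin and immunoglobulin G. Could those suppress or add enough signal to matter? Cerebrospinal fluid has roughly 0.2 to 0.5 mg/mL of total protein, so after dilution it contributes about 0.1 mg/mL. Your diluent contains 10 mg/mL of BSA. The sample's own protein is therefore only around one or two percent of what is in the well, and standards and samples sit in much the same background. Tween limits nonspecific sticking, the washes remove unbound material before detection, and signal depends on binding by both antibodies.

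Then I'd ask what it would take to manufacture a doubling. A modest proportional recovery error shared by both groups would shift the absolute concentrations and leave the ratio alone. You'd need something that halved the signal in controls or doubled it across patients, and albumin and immunoglobulin levels in frontotemporal dementia are generally close to normal. I can't see small differences in such a dilute background doing that. With everything within the standard range, you aren't relying on extrapolation either.

So I'd run it as planned. Average the duplicates, multiply by four for the dilution, and compare the groups on log-transformed values, since neurofilament concentrations tend to be skewed. Report the fold difference with its confidence interval and plot all sixty points.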